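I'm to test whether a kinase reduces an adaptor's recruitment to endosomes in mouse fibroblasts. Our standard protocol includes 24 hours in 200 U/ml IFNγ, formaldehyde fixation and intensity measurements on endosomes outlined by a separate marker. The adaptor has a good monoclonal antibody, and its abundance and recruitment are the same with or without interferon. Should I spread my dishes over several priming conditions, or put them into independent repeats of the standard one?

I'd be seeking inhibition in heavily stimulated cells, and an oversupplied process can shrug off a partial block. That is the trouble with immunity-related GTPases, where a kinase can look inert at 200 U/ml yet reduce loading near 0.3, probably because strong induction floods it with target.

For that to happen, though, the cytokine has to drive the recruitment being measured. My adaptor is equally plentiful and equally well recruited without it. Lowering IFNγ would remove no surplus, and there is no rising curve to move down. Nor am I relying on positive counts, which could overlook thinner coats.

So I'll take the repeats. I'll run active kinase, inactive mutant and empty vector under the standard protocol, measure 20–40 endosomes per condition at a fixed, unsaturated exposure, and estimate the reduction in background-subtracted intensity across experiments.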